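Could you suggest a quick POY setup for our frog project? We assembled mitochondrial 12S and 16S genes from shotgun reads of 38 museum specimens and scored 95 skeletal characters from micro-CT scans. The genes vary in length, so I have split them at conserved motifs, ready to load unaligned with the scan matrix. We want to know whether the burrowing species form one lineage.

That run could unite the burrowers with apparent molecular agreement that is really borrowed from their skeletons, because POY can rearrange nucleotide homologies to favor the morphological tree, even at equal costs. Align both genes to mitochondrial rRNA structure models, and load the confidently homologous positions as prealigned, gaps included. Leave only the ambiguous stretches unaligned, one fragment apiece, never pooling different helices. Then add the scans. Support for this remedy is still slim, so compare against a sequence-only run and investigate any strong clade that goes missing.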